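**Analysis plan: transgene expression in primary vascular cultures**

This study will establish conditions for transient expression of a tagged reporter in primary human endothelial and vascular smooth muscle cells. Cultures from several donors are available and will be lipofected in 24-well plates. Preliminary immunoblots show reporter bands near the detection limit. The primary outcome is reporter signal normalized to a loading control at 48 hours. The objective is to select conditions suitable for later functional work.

**Rationale.** DNA escalation alone will not be pursued, because its benefit is erratic. Expression appears to be limited partly by cGAS–STING sensing of the plasmid and the ensuing TBK1/IKKε-dependent interferon response. The main comparison will therefore be lipofection with and without the TBK1/IKKε inhibitor MRT67307. A gain of roughly four- to fivefold is anticipated in endothelial cells.

**Endothelial procedure.** About 40,000 cells per well will be grown overnight to 80–90% confluence, with complete medium used at every stage. The DNA dose will be 2.5 µg per million cells, or 100 ng per well. DNA and 0.2 µL P3000 in 50 µL Opti-MEM will be incubated for 10 minutes with 0.75 µL Lipofectamine 3000 in a second 50 µL. MRT67307 will be added to 5 µM directly before the complexes. To limit toxicity, wells will be rinsed by 4 hours and **refed with 5 µM MRT67307**. The inhibitor will be washed out at 24 hours, a day before harvest. BX795 will not be added, as the combination lowers endothelial expression.

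**Smooth muscle procedure.** Cells seeded at 15,000/cm² will receive 100–200 ng DNA, with complexes left overnight and 2–5 µM MRT67307 present until the same washout.

**Exclusions.** Treated wells that miss replenishment will count as protocol deviations, since early exposure alone is ineffective.

**Analysis.** Each donor will be tested from zero to 5 µM at the starting DNA dose and twice that dose. Fold change will be the normalized signal divided by that of the matched inhibitor-free transfection. The lowest doses giving adequate expression in healthy cultures will be selected. Empty-vector controls will be matched for DNA and drug.

**Limitations.** Existing support comes largely from bulk blots, so the reporter-positive fraction and viability will be measured directly. Localization and response to a known stimulus will also be checked. Both plasmid and drug disturb innate signaling, so work on inflammation, autophagy, or metabolism will require demonstrated recovery or a different approach.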